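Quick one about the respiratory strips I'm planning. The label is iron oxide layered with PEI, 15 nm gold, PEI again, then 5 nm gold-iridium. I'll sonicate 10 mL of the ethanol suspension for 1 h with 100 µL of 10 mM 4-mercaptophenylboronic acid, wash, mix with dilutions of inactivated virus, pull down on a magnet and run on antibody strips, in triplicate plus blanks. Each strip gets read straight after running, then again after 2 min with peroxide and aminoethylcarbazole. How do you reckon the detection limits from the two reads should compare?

Your first read depends on the particles' own colour, so a visible line needs a fair number of them. In the second, each particle acts as a peroxidase mimic and deposits insoluble red product where it sits. Capture and flow are identical for both reads, so the comparison comes down to how much colour you gain relative to background.

The thing I'd consider first is the thiol, since sulfur binds these metals and can poison catalysis. You're adding 1 µmol, giving about 100 µM, which is roughly enough to coat a couple of milligrams of 5 nm particles, so coverage could be substantial. To erase the gain, though, it would have to stop nearly all turnover. Some will bind the underlying gold, and a short aromatic thiol on small, curved alloy particles is unlikely to seal every iridium site against something as small as peroxide. With many catalytic particles on each carrier, even partial activity should deposit plenty of dye in two minutes. I'd expect it to cost some amplification at most.

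The other possibility is that stray particles get amplified too, especially as PEI can be sticky and boronic acid can bind antibody glycans. That would cancel the benefit if your blanks already had a line near the first read's threshold. With a properly blocked strip and such a short development, it is more likely just to cap the gain. Judge each read against blanks at the same stage.

I'd expect the peroxide/AEC read to give the lower detection limit, by roughly severalfold to tenfold or somewhat more, with one or more dilutions that were initially invisible turning positive. Your plan is fine as it stands, and two- or threefold dilution steps near the limit will resolve the difference.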